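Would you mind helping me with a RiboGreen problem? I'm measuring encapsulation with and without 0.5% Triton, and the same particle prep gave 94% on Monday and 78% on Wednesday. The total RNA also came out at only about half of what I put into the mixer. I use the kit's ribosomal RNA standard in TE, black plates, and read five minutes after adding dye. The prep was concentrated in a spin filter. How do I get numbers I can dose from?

I'd fix the standards first. Triton changes RiboGreen's signal and background, so you need separate curves in TE and in TE with matching Triton. Make both from your own payload RNA, quantified by A260, because ribosomal RNA can give a different response. Until then, you can't tell whether half the RNA is really missing.

For the low total, these are the likely causes:

- The standard is mismatched. Assay your input RNA against the old curve, and if it also reads about half, you have your explanation.
- RNA was lost during processing. Particles stick to spin filters, so compare concentration times measured volume after mixing and after concentrating. If the loss is there, spin more gently, avoid very small final volumes and rinse the membrane, or dialyse instead.
- Lysis is incomplete. Incubate with Triton for 10 minutes at 37 °C, then cool before adding dye. If 1% gives more RNA than 0.5% against matched curves, use 1%.

The fall from 94% to 78% means the apparent free fraction nearly quadrupled, so compare the two days' raw readings. A lower Triton signal suggests lysis or dilution trouble. A higher TE signal suggests Triton carryover or real leakage, especially if the prep was frozen or vortexed. Load the TE wells first with fresh tips, and check size by DLS if the free signal stays high.

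For the next run, dilute samples to two levels within a 20 to 1,000 ng/mL final curve, in triplicate. Add 100 µL of fresh 1:200 dye to 100 µL of sample, pop any bubbles, and keep your five-minute read, protected from light. Include a known RNA spike in lysed particles.

Calculate free and total RNA from their own curves, and dose on total minus free. I'd trust the result when dilutions agree within about 10%, spike recovery is 90 to 110%, and encapsulation repeats within a few points on a second day. If recovery really is 50%, you can still dose from the measured concentration.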